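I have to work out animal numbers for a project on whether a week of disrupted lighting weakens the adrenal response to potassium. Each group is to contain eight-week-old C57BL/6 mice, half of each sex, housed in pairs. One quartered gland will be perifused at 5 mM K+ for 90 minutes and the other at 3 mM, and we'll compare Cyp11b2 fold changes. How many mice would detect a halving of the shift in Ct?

Different baseline expression between the groups is the first objection I'd expect, but each mouse's second gland supplies its own baseline.

The calculation has a less visible assumption, which is that every donor contributes a response that could shrink. Tissue from different classes of animal can part ways after isolation, even when the animals themselves respond alike. Averaging responders with nonresponders both reduces the effect and widens the scatter.

Under these conditions female fragments roughly double Cyp11b2 mRNA, a shift of one cycle, while male fragments show no detectable shift. The male evidence is sparse and has no established explanation, but I should plan on a mixed group averaging half a cycle. The difference I'm looking for would fall from 0.5 to 0.25 cycles, requiring four times the mice even before the added variance. If I missed that, I could report that lighting has no effect when I simply lacked the power to see it.

I'll therefore budget for females and limit the claim to them. First I'll run six from normal lighting, after the protocol's overnight potassium-deficient diet, which I'll retain in every group though it has never been shown to be essential. Once I see about one cycle of induction, I'll put the standard deviation of their ΔΔCt, s, into 16s²/d² for 80% power. With d at 0.5, that means roughly 64s² females per group, or sixteen if s should turn out to be 0.5.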